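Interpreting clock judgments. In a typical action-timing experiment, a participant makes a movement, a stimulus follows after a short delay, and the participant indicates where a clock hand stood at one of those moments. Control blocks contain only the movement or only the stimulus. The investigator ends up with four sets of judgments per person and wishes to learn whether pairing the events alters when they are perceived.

Subtracting control means is insufficient, because two processes leave the same trace. Perception may draw the events together, or the participant may sometimes answer about the wrong event. Such slips displace each mean by roughly their frequency times the delay, so one slip in twenty at 400 ms yields 20 ms. The displacement can be statistically reliable, and separate judgment blocks do not rule it out.

The individual trials help separate these accounts. Slips leave most reports unchanged and place a few around the other event. Do not trim these, since trimming can miss slips and remove real, intermittent binding.

Instead, put all reports on an axis starting at the action, and fix two normal distributions from each person's control data. These form the null model. Next fit a mixture in which either judgment comes from the other event's distribution with probability p. Finally, fit causal-inference models, in which integration depends on how probably the events are linked. Compare AIC within each person, and present group results with and without those favoring the mixture, an exclusion that should be planned beforehand. A winning mixture makes a perceptual reading doubtful, but does not prove binding absent.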